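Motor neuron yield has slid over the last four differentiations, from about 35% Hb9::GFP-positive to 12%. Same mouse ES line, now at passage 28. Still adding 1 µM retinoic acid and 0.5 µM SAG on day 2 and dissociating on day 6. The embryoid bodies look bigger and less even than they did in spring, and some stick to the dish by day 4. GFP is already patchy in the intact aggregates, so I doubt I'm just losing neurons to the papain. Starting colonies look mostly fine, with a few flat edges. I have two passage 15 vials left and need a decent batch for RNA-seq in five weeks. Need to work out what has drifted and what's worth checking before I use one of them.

My best bet is that the starting cells have drifted, with oversized aggregates making patterning uneven. Flat edges and sticking both fit early differentiation. Degraded retinoic acid or SAG comes next, then mycoplasma.

Before thawing, I'll test for mycoplasma and check whether the dishes, serum replacement or LIF changed since spring. Then I'll run one six-day test on the current cells, comparing old against fresh retinoic acid and SAG, each with my usual setup or with single cells at 50,000 per mL in low-attachment dishes. If nothing restores yield, that points to the cells.

Once mycoplasma is cleared, I'll thaw one passage 15 vial in parallel, bank some, and differentiate after two or three passages using the best condition. That leaves time for a pilot, the RNA-seq batch and one repeat.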